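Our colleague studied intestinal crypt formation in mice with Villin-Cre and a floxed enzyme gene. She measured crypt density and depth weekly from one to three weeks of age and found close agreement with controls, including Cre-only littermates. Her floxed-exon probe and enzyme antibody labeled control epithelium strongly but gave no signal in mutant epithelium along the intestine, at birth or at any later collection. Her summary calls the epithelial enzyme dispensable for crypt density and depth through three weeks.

Her conclusion is sound. Normal anatomy is ambiguous when deletion is unmeasured, since an early driver can spare cells and hide a defect that another driver would expose. Here, she showed that the transcript and protein were absent from the target cells before and during crypt formation. A second driver would add little, and her wording stays within the traits and ages examined. Approve the summary as written. Drivers perform inconsistently across labs and alleles, so anyone adapting her cross should run the same staining on their own animals.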